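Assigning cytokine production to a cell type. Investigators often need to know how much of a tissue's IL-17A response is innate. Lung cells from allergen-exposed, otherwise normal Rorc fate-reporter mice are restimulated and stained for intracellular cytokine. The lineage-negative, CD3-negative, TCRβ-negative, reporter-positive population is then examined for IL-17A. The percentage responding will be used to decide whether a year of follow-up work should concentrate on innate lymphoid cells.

Establish which cells are in the gate before scoring cytokine. Activated αβ T cells carry the reporter, can lose surface CD3 and TCRβ together, and can make IL-17A. T cells may constitute roughly 40 to 80 percent of such a gate, although evidence is limited and each sample needs checking. Include CD5, which they retain, preferably in a channel of its own. Define positivity with a fluorescence-minus-one control and the sample's T cells, then score IL-17A among CD5-negative cells only. Rescaling the old percentage will not work, because the two populations may respond differently.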